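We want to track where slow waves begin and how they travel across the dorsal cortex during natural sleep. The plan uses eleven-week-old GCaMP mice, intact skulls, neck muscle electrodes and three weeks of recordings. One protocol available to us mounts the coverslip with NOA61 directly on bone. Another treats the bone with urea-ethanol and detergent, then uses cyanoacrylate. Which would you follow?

Tracing something across a field requires an unbroken view, so it matters whether you can repair the covering before it becomes permanent. Self-hardening materials may deny you that opportunity, preserving bubbles and adding defects as they dry. With cyanoacrylate, a wave born beneath a blind patch could seem to start at its edge, and you would assign it the wrong origin.

Follow the first protocol. NOA61 is liquid until illuminated with UV, so you can inspect at leisure. The clearing treatment has a separate drawback: it looks excellent initially, but usually deteriorates within weeks, sometimes almost to opacity.

Start with a little adhesive at the centre, since filling the well first makes the surface uneven. Lower a coverslip about 10 mm wide and 0.15 mm thick, fill the gaps, and remove all bubbles under magnification. Shield the eyes and cure for two to five minutes at 310–330 nm, confirming the time on a spare drop. Not every lab finds the same advantage, and mild clouding can appear after two weeks, so record coverage and vessel visibility at surgery and every week.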